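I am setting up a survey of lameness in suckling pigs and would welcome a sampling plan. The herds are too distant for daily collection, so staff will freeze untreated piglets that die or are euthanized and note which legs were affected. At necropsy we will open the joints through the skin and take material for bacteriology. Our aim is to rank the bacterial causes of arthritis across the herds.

Your most important step is to use 70% alcohol before you flame the skin. Flaming alone seems sufficient, but it can miss organisms in hair and folds, and thawing gives them time to increase. Expect mixed flora from well over half of joints with flame only, and perhaps half as many with both treatments.

1. Thaw the piglets cold, and do the joints before opening the chest or abdomen.
2. Pick the two most affected joints, plus a normal-looking opposite joint where possible. **Sample this control first**, because considerable contamination will remain and you need to see what it looks like.
3. Clean off dirt and **disinfect the site with 70% alcohol**.
4. Allow it to evaporate, and move the bottle and wipes to a safe distance.
5. Apply a Bunsen flame for 2–4 seconds.
6. Enter each joint with its own sterile blade.
7. Pass the swab clear of the cut edges and rub the synovial membrane. Dispatch it in Amies medium the same day.
8. Expose the whole joint and describe the lesions.

Starting with your first delivery, calculate mixed cultures divided by joints sampled, split by affected or control status and by joint type. Fetlocks and toes will probably be worst. If the fraction stays high, consider aspirating fluid under sedation or straight after euthanasia.

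For your ranking, compare each organism's frequency in affected joints with its frequency in controls. *Staphylococcus hyicus* both inhabits skin and causes arthritis, so a simple count can exaggerate its role. Favor moderate or profuse pure growth of a known pathogen alongside lesions, and use histology when unsure. Remember that lame piglets often have several infected joints, which may include your control.

The benefit of alcohol has only been seen in one laboratory and could partly reflect practice. Mixed growth is also an indirect measure of contamination, and I cannot say how skinning or alcohol alone would compare.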